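Dear student,

A wheat grower would assume that plain compost is a harmless control for a zinc treatment. Yet wheat lacking the storage transporter MTP1 takes enough zinc from plain compost to poison its flowers. It sets no grain with or without the supplement, so zinc looks irrelevant.

Similarly, some rhinoceros stem cells become germ-cell precursors most readily when the growth factor BMP4 is omitted from their second culture stage, possibly because the first stage provided enough. In both cases, the group given nothing may have had its dose already. Now to your project.

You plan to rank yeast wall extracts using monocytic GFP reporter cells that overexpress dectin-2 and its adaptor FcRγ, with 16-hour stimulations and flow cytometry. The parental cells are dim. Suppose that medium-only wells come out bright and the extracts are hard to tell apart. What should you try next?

Ask whether those wells really lack a stimulus. When a system furnishes its own, the control starts partway up the response and additions seem feeble. Your compost is the culture itself, whose high-mannose glycans dectin-2 can bind. Like the wheat mutation, extra FcRγ can make an ordinary supply matter. You could therefore discard good extracts while blaming spontaneous signaling.

The baseline most likely reflects self-recognition. Wheat can be moved into sand, but cells take their glycans with them, so use competition. Grow them for about 48 hours in 25 mM mannose, 25 mM galactose or plain medium, letting old GFP clear, then read after a 16-hour mock stimulation. A fall with mannose alone supports this explanation, provided that an unrelated response, such as dectin-1 signaling, survives.

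Also try cells without the extra adaptor. Evidence from one line indicates that it can brighten responses and lower EC50 while blurring doses. Titrate both lines over nine or ten doses, and rank your extracts with whichever carries more information about dose.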